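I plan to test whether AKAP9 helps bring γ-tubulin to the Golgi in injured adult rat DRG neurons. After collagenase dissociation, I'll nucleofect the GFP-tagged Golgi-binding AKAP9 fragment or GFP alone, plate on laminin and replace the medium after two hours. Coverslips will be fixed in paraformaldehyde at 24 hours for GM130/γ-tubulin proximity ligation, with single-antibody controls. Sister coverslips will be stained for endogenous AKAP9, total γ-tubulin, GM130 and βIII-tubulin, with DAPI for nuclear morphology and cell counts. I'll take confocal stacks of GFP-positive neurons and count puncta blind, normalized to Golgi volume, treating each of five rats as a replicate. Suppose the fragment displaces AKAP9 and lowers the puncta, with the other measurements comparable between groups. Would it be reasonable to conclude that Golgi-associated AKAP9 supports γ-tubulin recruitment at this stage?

Fewer proximity ligation puncta could mean less γ-tubulin at the Golgi, poorer detection or unhealthy neurons. Collagenase dissociation and nucleofection both stress cells, but both groups receive them, and the axotomy caused by dissociation supplies the injury of interest. Laminin and the medium change are also shared. Toxicity specific to the fragment would matter more, yet comparable cell counts, nuclear morphology and βIII-tubulin staining argue against it.

The fragment deserves closer attention because it binds GM130, one partner in the assay. It could conceivably mask the antibody epitope and lower puncta without moving γ-tubulin. Substantial masking should, however, also weaken ordinary GM130 staining with that antibody, and this is stipulated to be comparable. Subtler steric interference remains possible, but nothing here favors it over the observed removal of a scaffold that associates with γ-tubulin complexes. Paraformaldehyde could limit epitope access, but should do so similarly in both groups.

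Displacing AKAP9 might also disperse the Golgi or change the amount of γ-tubulin available. Comparable GM130 and total γ-tubulin measurements, together with normalization to Golgi volume, make those explanations unlikely. Soluble γ-tubulin will generate some chance proximity that single-antibody controls cannot reveal, but a shared background would tend to shrink the difference. A centrosomal contribution should be small relative to the extensive Golgi of these large neurons, and the fragment is directed at the Golgi anchor. Selecting GFP-positive neurons avoids dilution by glia and untransfected cells.

Finally, the claim is suitably limited. Saying that AKAP9 supports recruitment does not require direct binding, an exclusive role or demonstrated microtubule nucleation. The sister coverslips establish that the intended displacement occurred at the time examined.

None of these risks is strong enough to warrant changing the design, so the experiment should go ahead as planned. Given the stated results, it would be reasonable to conclude, with moderate to good confidence, that Golgi-associated AKAP9 supports γ-tubulin recruitment in these injured adult neurons at 24 hours in culture.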